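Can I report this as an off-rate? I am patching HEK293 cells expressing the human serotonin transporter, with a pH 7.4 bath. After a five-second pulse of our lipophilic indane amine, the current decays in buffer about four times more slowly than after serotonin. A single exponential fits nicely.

**Best answer:** Not yet, because amine that soaked into the cell can diffuse back and restart transport. Collect your main dataset at external pH 5.5, which reduces loading without abolishing it. Then end each pulse, at five to ten times Km, by moving directly into 100 µM cocaine at that pH within 100 ms. Do the same for serotonin. With rebinding prevented, your fourfold difference could disappear altogether, leaving both off-rates unresolved. Persistent slowness suggests slow release or a slow conformational change. Findings differ among labs, so try both washes in your own cells.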